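Would you soak an eye in formalin before measuring the drug inside it? You might expect the drug to wash away. Yet pigmented rat eyes, briefly fixed to ease dissection, can keep most of it, for reasons nobody has established. Albino eyes lose more. A treatment that kills a tissue can evidently spare the thing we want to measure, and only a test tells us when.

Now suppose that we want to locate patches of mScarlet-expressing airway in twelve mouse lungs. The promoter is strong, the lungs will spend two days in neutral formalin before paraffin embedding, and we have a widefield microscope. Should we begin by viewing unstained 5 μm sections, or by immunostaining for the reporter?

The case for staining rests on a loss that we haven't measured. When there is a great deal of something, even a small remainder can be detected. Here the reporter corresponds to the drug, although it faces solvents and hot wax too, and may be dimmed considerably. Writing it off could turn an hour's job into two days, and heat retrieval might destroy what was left.

So look first. Abundant mScarlet or TagGFP2 can still fluoresce in lung treated this way. Dewax in xylene, rehydrate through ethanol to water, mount in aqueous antifade with DAPI, and image alongside reporter-negative lung at identical settings. Experience differs between labs, and some bright reporters go dark. Check a known positive against its immunostained neighbour, and save adjacent sections to stain wherever the signal is weak or missing.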